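Read hastily, a Rorc reporter plot gives far too many innate lymphoid cells. The much commoner T cells share the reporter, and those with little surface receptor slip past the stain intended to exclude them.

Neurofilament-M staining likewise gives too many ganglion cells in early chick retina, where other young neurons pass through a phase of making it. In both, the label reaches further than its name suggests.

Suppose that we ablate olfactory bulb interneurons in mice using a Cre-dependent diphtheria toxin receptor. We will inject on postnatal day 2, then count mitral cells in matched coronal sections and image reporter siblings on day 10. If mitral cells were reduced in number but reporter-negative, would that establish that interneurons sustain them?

One label again defines the target, and it could include unseen bystanders. Mitral cells might show it only early, as the retinal precursors do, and their direct death would be blamed on interneuron loss. This is untested here, and a second stain at the endpoint would not settle it.

Recombination lasts, but visible fluorescence may not, so a negative endpoint cannot clear a population. Slc6a4-Cre (208Ito) weakly labels cortical layer 6 at birth but not on day 7, and newborn dosing removes about half of its Tbr1-positive neurons, probably directly. Before claiming dependence:

1. Map the reporter on day 2, flagging even faint mitral cells.
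2. Stain for death daily through day 10, since a brief peak can come five or six days after injection.
3. Choose specificity controls from populations unlabelled at dosing.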